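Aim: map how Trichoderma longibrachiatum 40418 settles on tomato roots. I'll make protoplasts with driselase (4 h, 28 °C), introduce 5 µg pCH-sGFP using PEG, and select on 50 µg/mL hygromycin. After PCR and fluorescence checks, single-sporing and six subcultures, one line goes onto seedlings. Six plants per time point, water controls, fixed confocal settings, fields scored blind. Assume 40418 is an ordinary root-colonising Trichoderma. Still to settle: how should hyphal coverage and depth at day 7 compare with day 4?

Expect greater coverage at day 7, with the scattered hyphae of day 4 spreading into a denser surface network. Depth should increase only slightly, since the root normally confines Trichoderma to the epidermis and outer cortex.

Could tagging make this line unrepresentative? The insertion or GFP burden would have to substantially impair growth or root entry. GFP is usually well tolerated, few insertions hit such genes, and a gross growth defect should show during six subcultures. A mild slowdown would affect both time points without reversing their order.

The expectation holds: more extensive colonisation by day 7, somewhat more growth between outer root cells, and no vascular invasion.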